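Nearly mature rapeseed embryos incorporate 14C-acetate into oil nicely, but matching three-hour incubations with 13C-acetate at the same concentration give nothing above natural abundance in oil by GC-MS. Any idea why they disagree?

Most likely both tracers are going in equally well, and the 13C is lost in the oil already there. Radioactivity is counted against almost no background, whereas GC-MS must detect a change on top of 1.1% natural 13C. For scale, 1 nmol of acetate entering 1 mg of oil adds only about 0.003 atom%, far below what ordinary GC-MS resolves.

You can check this with your existing data. Convert the 14C counts to moles of acetate using the specific activity, then divide by the moles of two-carbon units in the oil, roughly nine per fatty acid. Below a few tenths of a percent, expect to see nothing.

To get a signal, I'd try the following:

- Use mid-fill embryos, which have less oil and make it faster, and label for 24 to 48 hours in sterile culture with about 1 mM uniformly labelled acetate, keeping their usual sugars.
- If the stage matters, isolate diacylglycerol and phosphatidylcholine, since these small pools label sooner.
- Use selected ion monitoring of M+2, M+4 and higher, alongside unlabelled embryos.
- For the samples you already have, try GC-C-IRMS, which can resolve around 0.001 atom%.

If the calculation predicts a clear signal, check the 13C stock's concentration and pH, and that you're monitoring molecular ions. For simply measuring incorporation at this stage, I'd stay with 14C.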